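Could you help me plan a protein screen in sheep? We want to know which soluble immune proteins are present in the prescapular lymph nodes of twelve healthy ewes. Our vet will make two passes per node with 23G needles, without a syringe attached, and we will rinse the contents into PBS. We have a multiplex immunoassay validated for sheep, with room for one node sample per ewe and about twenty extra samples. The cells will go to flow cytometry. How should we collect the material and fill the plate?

The usual choice is the first pass, because the node is undisturbed and the rinse looks clean. That choice overlooks recovery. A needle holds only microliters, and rinsing dilutes them roughly a hundredfold, so a poorly filled needle leaves many proteins below detection. Plan to assay the first flush of the second pass, which tends to give richer, more consistent profiles even when it looks bloody.

1. Enter the same node twice without suction, using a fresh needle each time.
2. Flush each needle four times with 1 mL of ice-cold PBS, catching each flush in its own tube. Record the color, but keep the red samples.
3. Spin at 400 g for five minutes and freeze the supernatants separately at −80°C. Pool only the cells, since the weaker later flushes would dilute your protein.
4. Fill an identical needle with skin-prick blood from the same ewe, flush it with 1 mL of PBS, and process it identically. A subset of ewes will do, and serum diluted 1:100 is a useful further comparison.
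5. Apply one detection rule and count the proteins found in each aspirate but not in its blood control. Blood carryover is a poor explanation for proteins that a whole needle of blood fails to show.
6. Where sheep antibodies permit, look for scarce monocytes and enriched follicular helper T cells, which argue against substantial blood contamination.

The evidence for the second pass is thin and comes from healthy human neck nodes, so check it in your ewes first. Spend some spare wells on both first flushes from a few animals, and compare the count from step 5, overall abundance, and correlation between animals. Use the better pass throughout.

Describe proteins missing from blood as apparently enriched in the aspirate. They could have been secreted locally, delivered in lymph, or released from damaged cells.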